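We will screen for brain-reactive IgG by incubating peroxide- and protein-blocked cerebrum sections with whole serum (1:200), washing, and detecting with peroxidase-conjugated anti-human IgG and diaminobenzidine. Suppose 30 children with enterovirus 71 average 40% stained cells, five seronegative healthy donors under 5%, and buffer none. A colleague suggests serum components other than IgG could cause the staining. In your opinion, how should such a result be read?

Although whole serum goes onto the section, colour requires something that survives washing and either binds the conjugate or oxidises diaminobenzidine itself. Haemoglobin or leukocyte peroxidase could do the latter, but would have to remain on many cells after 1:200 dilution and washing, and do so mainly in patients. That is unlikely. The clean buffer control also excludes appreciable tissue peroxidase or direct conjugate binding. Bound IgM or IgA could contribute if the conjugate recognises light chains, but would have to dominate the far more abundant IgG, and a gamma-chain-specific reagent removes that possibility.

Higher total IgG in the patients could increase nonspecific sticking. However, infection usually raises it only modestly, which is unlikely to turn under 5% into 40% on blocked sections at this dilution. Any immunoglobulin treatment before sampling should be noted.

The result is best read as more brain-binding IgG in the patients than in these healthy donors, and the colleague's alternative is improbable. Staining with purified IgG, alongside its loss from IgG-depleted serum, would settle the point if needed. The screen does not show that the antibodies are specific to enterovirus 71 infection, cross-react with the virus or cause neurological injury.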